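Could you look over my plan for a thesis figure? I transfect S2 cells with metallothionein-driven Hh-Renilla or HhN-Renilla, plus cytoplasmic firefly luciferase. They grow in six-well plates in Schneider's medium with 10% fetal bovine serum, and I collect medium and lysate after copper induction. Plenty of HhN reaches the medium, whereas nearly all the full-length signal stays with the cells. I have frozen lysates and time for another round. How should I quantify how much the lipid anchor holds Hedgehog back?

The usual approach is to compare medium-to-lysate ratios and credit the gap to the anchor, but that assumes your full-length protein has received its anchor. Cholesterol is consumed in the cleavage that matures Hh. S2 cells cannot synthesize it, and 10% serum may not keep up with overexpression. Much of your cellular signal could be precursor waiting in the endoplasmic reticulum.

Use your next round to supply cholesterol before and during expression.

1. Blot the frozen lysates for the signalling domain. Quantify precursor near 80 kDa and product near 56 kDa, and calculate f = processed/(processed + precursor).
2. Once the new transfection is complete, add water-dispersible cholesterol to complete medium at 0, 0.5×, 1× and 2×. For a 250× concentrate, 1× is 4 µL per mL. Treat both constructs alike, and include carrier alone if available, since cyclodextrin could itself affect release.
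3. Maintain those doses through every medium change for five days. Induce for 36 hours in fresh medium containing the same dose and 100 µM copper sulfate.
4. Measure f again, along with R = medium activity/lysate activity. Follow cell health with firefly activity. If cholesterol was limiting, f and R should climb for full-length Hh, with no rise in R for HhN.
5. Make the figure using the lowest dose at which f levels off and the cells stay healthy. Report the dose, f and R together.
6. Estimate the remaining bias with R/f, assuming that both forms are equally bright and only processed protein leaves. If half the cellular protein is precursor, R understates release of the mature form about twofold.

Describe the outcome as a difference in secretion. Even corrected ratios cannot give anchor strength, because HhN accumulates in the endoplasmic reticulum and Golgi and is more sensitive to COPII depletion. It is not a freely secreted reference.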